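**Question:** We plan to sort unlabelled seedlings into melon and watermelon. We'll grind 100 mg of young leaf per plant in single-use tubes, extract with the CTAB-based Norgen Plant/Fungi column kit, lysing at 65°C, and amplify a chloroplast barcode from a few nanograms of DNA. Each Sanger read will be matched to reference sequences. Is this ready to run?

**Best answer:** Carry-over during grinding would be most people's concern, but your single-use tubes cover that.

What made me pause was a harsh setting adopted by default, since processing harder can return less product. Chemists labelling ketones in natural organic matter get less labelling from a large reagent excess, for unknown reasons. Likewise, this kit recovers about a third less DNA from your crops at 65°C than at room temperature, possibly because heat frees substances that impede column binding.

That loss matters when the answer depends on quantity. Yours depends on the order of bases, which is the same however many copies are recovered, and your PCR needs only a small fraction of an ordinary eluate. Go ahead with ten minutes at 65°C, finish as the kit directs, and assign each seedling from its sequence.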